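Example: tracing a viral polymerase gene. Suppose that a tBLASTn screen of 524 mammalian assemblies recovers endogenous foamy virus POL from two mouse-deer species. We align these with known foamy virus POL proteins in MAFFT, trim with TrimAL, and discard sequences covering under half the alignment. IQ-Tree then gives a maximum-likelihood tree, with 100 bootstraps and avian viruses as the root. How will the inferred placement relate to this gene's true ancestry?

The target here is the history of POL, which matters when weighing recombination. Retroviruses can exchange genes, so the envelope gene might have different relatives, but that would not make a POL tree wrong about POL. Only an exchange within the aligned region, involving distant lineages and a substantial share of informative sites, would seriously blur the placement. Such exchange requires co-infection and is more likely among close relatives, and nothing given suggests it here.

The mouse-deer sequences also differ from exogenous references in having decayed within a host genome. They may carry stops, frameshifts and substitutions that functioning viruses would not tolerate, and these changes do not cancel between the groups. However, they mostly lengthen the endogenous branches. To move those branches, they would have to erase much of the inherited signal or mimic another lineage. At a rough neutral rate of a few changes per thousand sites per million years, even 20 million years leaves most of a protein of about 1,100 residues intact. Trimming and the coverage filter further limit the effect of damaged fragments.

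A distant outgroup can also attract long branches. Avian foamy viruses are nevertheless a reasonable outgroup for the mammalian viruses, with readily alignable POL, and maximum likelihood accommodates unequal branch lengths. Any residual effect is most likely at short, deep nodes.

The inferred placement should therefore approximate the gene's true ancestry, identifying its closest sampled POL relatives wherever bootstrap support is strong. The two mouse-deer sequences will probably group together among the mammalian foamy viruses, although their precise sister lineage must come from the data. Weakly supported nodes should remain unresolved, and extending the conclusion to the whole virus would require the other genes.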